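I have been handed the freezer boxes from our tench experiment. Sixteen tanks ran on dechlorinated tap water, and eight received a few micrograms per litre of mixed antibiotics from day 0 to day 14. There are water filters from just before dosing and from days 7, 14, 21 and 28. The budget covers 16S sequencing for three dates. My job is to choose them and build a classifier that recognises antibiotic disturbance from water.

What will count as a positive? Calling days 14 and 21 both disturbed would double my positives, but water can lose its shift within a week of washout even while skin stays altered. Water exchange plausibly removes both the drugs and the suspended bacteria. Half my positives could look like controls, encouraging false alarms and a model that memorises tanks. Each date has to earn its label.

I will sequence treated and control tanks from day 14 first, then the baseline. The third date will be day 21, to see whether the signal fades. Day 7 would test early detection, but low doses can take two weeks to show in water, so its label would start as uncertain. The remaining filters stay frozen.

Before examining profiles, I will set aside two tanks per group. In the other twelve, I will subsample to equal read depth, calculate Bray–Curtis dissimilarities and run PERMANOVA within each date, permuting whole tanks. Controls must come from the same day because they drift too. I will also compare treated-to-control distances with control-to-control and baseline distances.

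R² is the treatment sum of squares over the total. By chance it averages 1/(n−1), about 0.09 here, so a value near that means little. Six tanks per group permit a useful test, whereas three could never give p below 0.1.

Baselines and controls are undisturbed. Treated day 14 is disturbed once divergence is confirmed. Treated day 21 is provisionally "no detectable disturbance", changing only if excess divergence remains. Ambiguous sets stay out of training, and exposure history gets its own column.

Finally, I will check that scores in the reserved tanks rise by day 14 and fall by day 21.

The evidence for these timings is thin, and low power can hide a residual shift, so my own distances decide. Control-like water will not tell me that the tench have recovered.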